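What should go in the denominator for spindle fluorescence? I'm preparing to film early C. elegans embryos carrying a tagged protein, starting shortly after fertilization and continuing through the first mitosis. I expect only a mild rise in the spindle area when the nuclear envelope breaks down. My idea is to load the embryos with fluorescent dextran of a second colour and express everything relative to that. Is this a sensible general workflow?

**Best answer:** It will make a mild rise look smaller still, because dextran concentrates in the spindle area of early worm embryos after breakdown.

Let the protein supply its own baseline. Remove background, correct bleaching, and average three 13.6 µm diameter circles in the embryo before the egg and sperm nuclei expand. Divide spindle intensity, excluding bright poles, by that average. As a separate control, compare your protein's peak spindle-to-cytoplasm ratio with free GFP's highest ratio 2–3.5 minutes after breakdown.

Any injected reference needs testing in embryos expressing a free fluorescent protein of another colour. Compare their ratios two to four minutes after breakdown, once the protein's has flattened. Both should be near one and agree. Try polyethylene glycol (PEG) first.

**Comment:** Can I count on PEG? What if mine doesn't match?

**Reply:** Only once it passes. At least one PEG tracer doesn't accumulate in these embryos, but that falls short of showing it spreads like a passive protein. Reject yours if it reads clearly high, which hides enrichment, or clearly low, which exaggerates it. Then use the early baseline with the GFP control.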